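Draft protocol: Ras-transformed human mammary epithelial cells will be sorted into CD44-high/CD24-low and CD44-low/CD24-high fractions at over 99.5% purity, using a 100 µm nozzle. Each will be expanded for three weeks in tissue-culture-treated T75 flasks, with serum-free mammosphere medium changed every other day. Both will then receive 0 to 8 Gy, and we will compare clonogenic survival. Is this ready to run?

Comments: The cells get their labels three weeks before the assay, and spend the interval in a medium borrowed from a different culture format. Conditions can enrich a cell type just by killing its neighbours, so a reputation for enrichment says little about keeping a pure population unchanged.

Mammosphere medium enriches stem-like cells in suspension largely in that way. On adherent plastic, it can let them produce epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem fraction dies. You could end up assigning a mixture's radiosensitivity to stem-like cells, with no comparator left. In supplemented medium with serum, both attached fractions can hold their phenotypes for about a month. The reason is unknown and other labs' results are mixed, so verify this as you go:

1. Expand both fractions attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone.
2. Stain for CD44 and CD24 weekly and on irradiation day, gating against parental cells.
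3. Seed an aliquot at 5,000 cells per ultralow-attachment 96-well, and dissociate and reseed after seven days. Only stem-like cells should form spheres again.
4. If epithelial islands appear or CD24 rises in the stem-like flasks, check the medium before re-sorting.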